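Three loops running anticlockwise can apparently make one folded strand of guanine-rich DNA lag behind unfolded DNA on a native gel. That puts it among the multistranded forms, and anyone counting strands by position will count too many. It takes other evidence, such as NMR or dilution, to distinguish them.

I've also been reading about knockouts that still give a normal RT-PCR band. A spliced copy of the gene, reinserted elsewhere and transcribed, supplies a product of the same length. In both cases, the gel lets a stranger pass as the expected molecule.

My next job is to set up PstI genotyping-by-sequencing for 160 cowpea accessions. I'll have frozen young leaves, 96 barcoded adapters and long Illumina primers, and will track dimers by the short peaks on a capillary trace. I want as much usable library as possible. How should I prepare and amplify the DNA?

I too would be inferring identity from migration, and so crediting every short product to dimers. As with the knockout, the stranger could come from a forgotten template, since leaves carry many copies of their organelle genomes. I might keep adjusting adapters while it drained the PCR. In common bean, a dimer-like peak near 90 bp probably comes from partial priming on mitochondrial DNA. For cowpea that is only a suspicion, and the size could differ.

I'll pilot conventional cycling on total, nuclear, chloroplast and mitochondrial DNA, beside lambda and water. A peak in the last two would point to reagents, and one confined to total and mitochondrial DNA to mitochondria. In that event I'll borrow the bean remedy: buffered 0.5% Triton X-100, 10 minutes at 200 g, and extraction of the nuclear pellet, then about 24 cycles of 95°C and 72°C for 20 seconds each. If it transfers, traces taken before size selection should show the peak shrinking while the broad library persists.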